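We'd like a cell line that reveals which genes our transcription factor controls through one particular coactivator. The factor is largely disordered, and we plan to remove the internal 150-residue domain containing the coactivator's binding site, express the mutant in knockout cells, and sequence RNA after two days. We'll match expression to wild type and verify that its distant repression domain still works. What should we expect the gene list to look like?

You are treating the loss of a sizeable piece of protein as the loss of one contact. The effects of a cut that broad needn't stop at its edges. Adjacent elements can go quiet, or the protein can be misplaced, while its abundance and remote functions look fine.

You may well see many genes lose induction, but I can't predict how many will have anything to do with your coactivator. Any that rely on a disabled element beside the domain will look exactly like true targets. The list would then overstate the coactivator's role, perhaps entirely.

Since a large deletion can take away activity that belongs to its intact neighbour, map before sequencing, using a few induced genes as readouts. Test nested fragments, each able to reach the DNA, for induction without the domain. Then tile the domain and both flanks with deletions of 10 to 25 residues, skipping nothing. For tiles that lose activity, try unrelated replacements of identical length, and measure induction and repression separately. Recovery means that the segment is probably a spacer for that activity.

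If the mapped segment matches the coactivator's site, make several small mutations that break different contacts, and confirm lost binding in your cells. Induction that persists argues against that partner. Use those mutants for the sequencing.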